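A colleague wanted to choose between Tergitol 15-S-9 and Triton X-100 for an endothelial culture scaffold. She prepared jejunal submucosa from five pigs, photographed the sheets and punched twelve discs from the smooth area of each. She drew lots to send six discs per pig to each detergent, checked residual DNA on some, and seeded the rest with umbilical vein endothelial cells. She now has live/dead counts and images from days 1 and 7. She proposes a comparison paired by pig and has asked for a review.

Go ahead with the paired comparison as proposed. The design supports it, and no new tissue is needed.

Detergent comparisons on this tissue go wrong when the treatments receive different starting material. Smooth and wrinkled regions lie side by side, so halving a sheet lengthwise can hand one region to each detergent. Endothelial survival can differ enough between them to reverse a ranking. Here, every disc came from the smooth area and was assigned by lot. Region cannot account for a gap between her groups, and there is no regional term to add to the analysis.

She should proceed as follows.

1. Calculate each disc's viability as 100 times the live count divided by the total count.
2. Average the discs for each pig, detergent and day. The pigs are the replicates, so the sample size is five.
3. Subtract each pig's day-7 Triton mean from its day-7 Tergitol mean.
4. Calculate the mean and standard deviation, s, of those five differences. The 95% confidence interval is the mean ± 2.776 × s/√5.
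5. Plot the individual differences to see whether the pigs agree in direction. If the interval includes zero, report that the ranking remains unresolved.
6. Summarize day 1 separately. Base the choice on day 7, because an early lead can disappear during the week.
7. Check in the images that the favored detergent also gives well-spread cells, and confirm that its discs met the residual DNA limit.

Her report should say that the scaffolds were smooth porcine jejunal submucosa and that the outcome was endothelial viability in culture. Performance after implantation would be a separate question. For the material she prepared and the choice she faces, the ordinary paired analysis is the right one.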